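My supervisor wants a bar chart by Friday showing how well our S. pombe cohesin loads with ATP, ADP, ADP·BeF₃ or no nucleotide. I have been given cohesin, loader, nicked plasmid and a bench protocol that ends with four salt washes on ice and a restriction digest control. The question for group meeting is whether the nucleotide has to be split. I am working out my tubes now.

DNA is already encircled before hydrolysis, in a cohesin–loader intermediate that survives cold salt but comes apart in warm salt. Fully loaded cohesin withstands both. Neither my iced washes nor the digest can tell them apart, so the analog bar could be entirely misleading.

I will therefore halve every washed sample and incubate one half for a full hour at 32°C in 500 mM NaCl without nucleotide, then wash again. I will plot its retained DNA over half the input as loading, beside the no-nucleotide background. The half kept cold gets labeled total entrapment.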